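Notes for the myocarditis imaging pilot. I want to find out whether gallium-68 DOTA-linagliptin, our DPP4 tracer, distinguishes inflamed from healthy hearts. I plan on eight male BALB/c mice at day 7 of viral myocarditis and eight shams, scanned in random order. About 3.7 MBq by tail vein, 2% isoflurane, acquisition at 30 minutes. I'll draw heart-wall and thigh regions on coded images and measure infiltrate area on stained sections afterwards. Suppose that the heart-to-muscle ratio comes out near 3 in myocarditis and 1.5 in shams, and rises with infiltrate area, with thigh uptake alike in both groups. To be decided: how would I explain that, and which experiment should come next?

I would conclude that the tracer distinguishes inflamed from healthy hearts in this model, plausibly by binding DPP4 on infiltrating immune cells. The next experiment should be a blocking study with excess unlabelled linagliptin.

Thigh uptake is alike in both groups, so the doubled ratio reflects more activity in the heart region. Its rise with infiltrate area links the signal to disease severity, and activated T cells express DPP4. However, inflamed myocardium also has leaky vessels and extra interstitial fluid, which could hold unbound tracer at 30 minutes and would also track severity. That leaves the discrimination intact, but the mechanism open.

I will scan day 7 myocarditis mice and shams after either linagliptin or vehicle, then count excised, rinsed hearts and blood, since blocking can alter circulating tracer. Autoradiography beside DPP4 and CD45 staining will locate the uptake. If blocking removes most of the excess myocardial uptake after allowing for blood activity, DPP4 binding explains it. If the excess persists, nonspecific accumulation is the better explanation.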